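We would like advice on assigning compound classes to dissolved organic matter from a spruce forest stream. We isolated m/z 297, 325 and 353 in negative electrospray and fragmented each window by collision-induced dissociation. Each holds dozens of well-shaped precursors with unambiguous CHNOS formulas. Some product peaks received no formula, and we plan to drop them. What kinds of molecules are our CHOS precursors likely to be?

Those unassigned products may come from P-, Cl- or F-containing ions merged into your CHOS peaks, which good peak shape cannot exclude. Keep them, since dropping them erases the evidence. After recalibration, take all measured precursor-to-product differences within each window and compare them at ±0.2 mDa with reference losses covering those three elements too. When losses impossible for a formula repeatedly outnumber decoy matches, redo that assignment with the elements added. Such matches are only suggestive, so check isotopologues or remeasure at higher resolution. Infer classes only for precursors whose losses are consistent.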